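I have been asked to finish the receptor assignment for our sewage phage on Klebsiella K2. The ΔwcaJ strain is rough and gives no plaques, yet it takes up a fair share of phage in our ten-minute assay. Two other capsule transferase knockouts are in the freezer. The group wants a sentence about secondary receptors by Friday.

I can't call this capsule-independent yet. Even rough ΔwcaJ cells might retain large polysaccharide and soak up most phage in an hour, while equally rough knockouts barely bind. I'll thaw the other two, extract polysaccharide from equal numbers of all three and the parent, and compare sizes on an alcian blue gel. I'll also measure mutant adsorption at 10 and 60 minutes, with matched densities and cell-free controls. If uptake follows large polymer, leftover polysaccharide becomes my first suspect. Reports conflict on this, so I need to see it in our strain.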